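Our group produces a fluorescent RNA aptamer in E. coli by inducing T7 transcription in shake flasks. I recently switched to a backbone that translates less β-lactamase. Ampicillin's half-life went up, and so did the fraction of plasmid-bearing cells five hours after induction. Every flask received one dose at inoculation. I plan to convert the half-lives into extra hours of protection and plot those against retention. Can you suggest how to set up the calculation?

That quick plot would credit ampicillin with a gain that might occur entirely without it. It could also misstate the protected period, since half-lives predict that poorly. Instead, measure directly when the drug falls below your host's minimum inhibitory concentration.

The deciding test is to compare the backbones in antibiotic-free medium. Run them beside ampicillin cultures, with induced and uninduced flasks for each, and collect cells from induction through overnight at several time points. Retention equals resistant colonies over total colonies. Use plates mild enough for the weakened marker but lethal to the host, perhaps 20 µg/mL.

Subtract old-backbone retention from new-backbone retention in each medium. An advantage that diminishes without ampicillin supports a role for protection. An undiminished advantage is independent of selection and probably comes from spending less on β-lactamase, however costly the aptamer seems by comparison.

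Treat burden as your working hypothesis. It is inferred from protein-producing cultures, and RNA production may behave differently. Meanwhile, present the longer half-life as a separate observation.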